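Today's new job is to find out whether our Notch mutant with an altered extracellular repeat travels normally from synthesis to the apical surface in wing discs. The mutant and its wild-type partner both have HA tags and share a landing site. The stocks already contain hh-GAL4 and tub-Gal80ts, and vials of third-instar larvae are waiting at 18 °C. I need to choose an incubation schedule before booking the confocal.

The natural first try is overnight warming, on the assumption that anything shorter leaves nothing to see. That would mix old and new protein everywhere. Two hours at 29 °C can already label separate posterior cells, with Notch still in perinuclear endoplasmic reticulum. I will start there, find those cells in high-magnification, full-depth stacks, and confirm the location with Calnexin. Siblings will go back to 18 °C, where I expect Golgi labelling after about one hour and apical arrival after two. Those times are rough, so wild type will run alongside.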